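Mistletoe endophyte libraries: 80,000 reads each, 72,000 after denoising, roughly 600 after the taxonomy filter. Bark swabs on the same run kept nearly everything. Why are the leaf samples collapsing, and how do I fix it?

Your filter is almost certainly removing mistletoe plastid and mitochondrial reads. Leaves are packed with organelles, whereas swabs collect little host DNA. Inspect the unfiltered taxonomy to choose the fix.

1. If organelles dominate, try 799F/1193R to discourage plastid amplification, and gel purify the smaller, bacterial band. Success varies between tissues, so sequence a pilot.
2. If host reads stay high, block whichever organelle remains in the first PCR, using oligos with a 3′ C3 spacer to prevent extension, or PNA clamps at 0.5 to 1 µM. Match them to your dominant host sequences, because mistletoe organelles can be divergent, and check against unblocked libraries for lost taxa.
3. If the discarded reads are mostly unassigned, BLAST the top ten. They may still be host, but bacterial hits mean your classifier or filter needs correcting.

Test a few leaves alongside extraction blanks before repeating everything, since the surviving 600 reads could include substantial reagent contamination. Use the same primers for any swabs you compare.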